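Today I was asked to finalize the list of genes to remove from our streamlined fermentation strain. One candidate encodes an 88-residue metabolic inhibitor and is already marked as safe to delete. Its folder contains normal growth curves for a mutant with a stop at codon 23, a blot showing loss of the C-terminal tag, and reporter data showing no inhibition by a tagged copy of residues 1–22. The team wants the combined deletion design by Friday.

The fragment was only ever tested with a tag attached. Our mutant makes it bare, and so short a peptide might work until tagged. Deletion would remove that activity. I cannot say how likely this is, so I will check.

I need an allele making no peptide, assayed alongside the untagged stop allele, wild type and an empty control. Using normalized signals, (null − mutant)/(null − wild type) near one would mean those growth curves never tested loss of inhibition. The gene stays off my list until the true null grows normally.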